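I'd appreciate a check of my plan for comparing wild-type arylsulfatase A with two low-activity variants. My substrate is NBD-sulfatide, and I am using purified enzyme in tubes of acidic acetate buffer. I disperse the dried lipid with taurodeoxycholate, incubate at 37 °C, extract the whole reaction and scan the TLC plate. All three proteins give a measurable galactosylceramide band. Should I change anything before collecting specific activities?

Go ahead with your detergent assay. Delivery of NBD-sulfatide needs special attention in living cultures, where albumin loads the anionic lipid poorly and products escape into the medium. That is when FuGENE HD and analysis of the chase medium help. Your enzyme is purified, so the substrate has no cell to enter, and extracting the entire reaction already collects the product.

1. Keep substrate, taurodeoxycholate, pH and volume identical for all three proteins.
2. Run a short time course at two enzyme concentrations. Choose conditions where product rises in proportion to both time and enzyme, with only a small fraction of substrate consumed.
3. Include a blank without enzyme, and process it alongside replicate reactions.
4. Put known amounts of NBD-galactosylceramide on every plate, and keep the bands within the scanner's linear range.
5. Subtract the blank, then divide the amount of product by incubation time and enzyme mass.

Report the results as nmol per minute per milligram. The weaker variants can be incubated longer, provided their rates remain linear.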